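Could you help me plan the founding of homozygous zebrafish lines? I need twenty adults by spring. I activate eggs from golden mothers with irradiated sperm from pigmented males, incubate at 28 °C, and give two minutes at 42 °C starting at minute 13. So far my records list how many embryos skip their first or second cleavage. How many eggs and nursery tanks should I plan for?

Most people would maximize skipped cleavages and scale up from that count. This overestimates founders, because around two thirds of cleanly stalled embryos may be deformed or dead by the next day. Their health depends on the stage heated. At 13 minutes the pronuclei are still approaching and tolerate heat poorly. Aim for the short interval between their fusion and first prophase, around minute 18.

1. Fix untreated embryos every two minutes from minute 10 to 30. Stain DNA, α-tubulin and γ-tubulin to locate that interval.
2. Split several clutches among starts two minutes apart around it, adding 13 and 22.
3. Retain clean stalls at either cleavage, since both can develop well.
4. Count normal embryos on day one and inflated swim bladders on days five to seven. Exclude larvae with paternal pigmentation, and check a sample for 50 chromosomes.
5. Rear a pilot batch. Eggs needed equals 20 divided by (swimming larvae per treated egg × fraction reaching adulthood).

Book tanks expecting to lose roughly three quarters of the larvae, possibly more. Better adult survival and yield per egg at 18 minutes are not established, so let your pilot set the final numbers.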